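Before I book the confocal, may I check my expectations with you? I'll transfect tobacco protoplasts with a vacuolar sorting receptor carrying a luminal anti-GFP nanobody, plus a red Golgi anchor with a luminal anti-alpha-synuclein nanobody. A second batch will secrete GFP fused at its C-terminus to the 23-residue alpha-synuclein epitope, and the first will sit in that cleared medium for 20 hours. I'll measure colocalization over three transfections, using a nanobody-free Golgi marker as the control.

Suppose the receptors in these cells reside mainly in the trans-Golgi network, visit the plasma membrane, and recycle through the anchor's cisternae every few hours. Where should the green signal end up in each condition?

The detail that catches my eye is that your GFP must hold two nanobodies at once, so I wonder whether the added peptide could obstruct the one on the receptor. It would have to cover the binding surface or stop GFP folding. The usual anti-GFP nanobody recognizes a patch on the folded barrel, while your 23 residues extend from a flexible C-terminus. That nanobody routinely binds GFP with whole proteins fused there, so a short, disordered peptide should leave binding intact and remain available to the anchor. I wouldn't change the construct.

Following the traffic, then, receptors will pick up the tagged GFP at the plasma membrane or in the early endosome and carry it along their normal route. When they pass through the anchor's cisternae, the second nanobody will catch the epitope and hold the complex. With a circuit every few hours, 20 hours allows several opportunities for capture.

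With the nanobody anchor, you should therefore see green accumulate in the red Golgi stacks, giving strong colocalization, with some recently labelled receptor still in endosomes. With the nanobody-free marker, receptors will pass through without being held, so green should remain mainly in trans-Golgi network puncta, often beside the red stacks but with little true overlap. That shift between conditions is your evidence of recycling through the Golgi, so go ahead and book the confocal.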